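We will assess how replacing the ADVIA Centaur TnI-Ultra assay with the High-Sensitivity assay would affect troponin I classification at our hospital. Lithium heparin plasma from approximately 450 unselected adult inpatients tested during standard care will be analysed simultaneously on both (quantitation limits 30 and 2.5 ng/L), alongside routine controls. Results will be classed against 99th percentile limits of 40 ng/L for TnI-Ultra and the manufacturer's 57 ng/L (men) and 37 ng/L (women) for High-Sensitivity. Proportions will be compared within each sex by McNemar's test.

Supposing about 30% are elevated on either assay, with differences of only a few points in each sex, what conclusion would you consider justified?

I wonder first how much depends on the manufacturer's cutoffs, since another reference population could give different ones. Shifting the elevated proportion by five points would require about 23 patients to lie between the alternative limits. That is possible with much lower limits, but it would describe a different reporting policy. It does not undermine a comparison of the limits the hospital will use.

Next I consider the samples. Lithium heparin plasma suits both assays, and simultaneous testing removes differences in storage. Fibrin, biotin or interfering antibodies could affect occasional results, but are unlikely to shift dozens. Both quantitation limits lie below their cutoffs, so the new assay's extra sensitivity mostly puts numbers on results that remain normal.

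I would conclude that switching, at these cutoffs, should change the proportion of inpatients classed as elevated only slightly in either sex. I would report the paired differences with confidence intervals and the discordant counts in each direction, because similar totals can include individual reclassifications and a nonsignificant McNemar test does not establish equivalence. The conclusion concerns troponin classification, and does not establish equal accuracy for diagnosing infarction.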